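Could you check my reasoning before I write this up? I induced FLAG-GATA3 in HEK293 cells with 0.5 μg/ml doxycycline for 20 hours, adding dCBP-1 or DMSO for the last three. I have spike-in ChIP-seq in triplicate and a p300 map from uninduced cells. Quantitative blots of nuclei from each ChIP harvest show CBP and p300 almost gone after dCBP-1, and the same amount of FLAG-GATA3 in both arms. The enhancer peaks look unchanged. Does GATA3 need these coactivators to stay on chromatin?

The usual approach is to compare ChIP signal at one doxycycline dose, and its weakness is that it assumes both arms contain equally much tagged protein. Even a few hours of CBP/p300 degradation can raise expression from an inducible transgene. The surplus could then conceal weaker binding, and spike-ins would not correct it. Evidence for that rise is limited, but wherever levels differ, each arm needs its own inducer dose.

Your nuclear blots settle this point. FLAG-GATA3 was equal in the very cells used for ChIP, so there is nothing to retitrate. Go ahead with the ordinary comparison.

1. Scale each library by its spike-in, and check that the three replicates agree within each arm.
2. Use the map from uninduced cells to divide a common set of GATA3 sites into p300-rich and p300-poor groups.
3. Calculate the ratio of dCBP-1 signal to DMSO signal for each group, with a confidence interval across replicates. A loss confined to p300-rich sites could disappear in a genome-wide average. Use signal rather than peak counts, because a protein that loses its targeting can scatter into more peaks.
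4. Put the FLAG, CBP and p300 blots beside the ChIP result, so that readers can see both the equal abundance and the depletion.
5. For supporting evidence, repeat the comparison with a catalytic inhibitor such as A-485, blotting those nuclei as you did these.

If the numbers bear out what you see in the tracks, write that CBP and p300 are largely dispensable for maintaining GATA3 occupancy over three hours in these cells. Keep the claim to maintenance, since GATA3 had 17 hours to accumulate and bind before the degrader arrived. Your existing samples support that conclusion without a repeat at different doses.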